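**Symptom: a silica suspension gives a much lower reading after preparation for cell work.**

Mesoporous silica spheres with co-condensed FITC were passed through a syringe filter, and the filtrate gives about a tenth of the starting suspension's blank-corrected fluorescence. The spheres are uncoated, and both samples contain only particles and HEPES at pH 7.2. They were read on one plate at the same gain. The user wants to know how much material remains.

**Cause.** Readings like this arise when a filter catches aggregates or adsorbs particles, leaving fewer in suspension. A similar drop can occur without particle loss when PEG-PEI is adsorbed onto fluorescein-labelled silica, and that calls for alkaline dissolution with separate standards for each formulation. These samples contain no PEI, however, and share the same particles and buffer. Read the drop as lost material.

**Action.**

1. Mix the unfiltered suspension well and dilute it in the same HEPES to make a standard curve.
2. Read the standards, filtrate and buffer blank together, within the linear range.
3. Calculate concentration = (signal − blank)/slope.
4. Calculate recovery as filtrate concentration times filtrate volume, divided by the mass loaded.

A tenth of the signal indicates about a tenth of the concentration. If the stock is old, spin down an aliquot and check the supernatant for free dye, which would inflate the apparent recovery.

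**Prevention.** Disperse the stock thoroughly, and check its particle size against the filter's pore size before filtering again.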